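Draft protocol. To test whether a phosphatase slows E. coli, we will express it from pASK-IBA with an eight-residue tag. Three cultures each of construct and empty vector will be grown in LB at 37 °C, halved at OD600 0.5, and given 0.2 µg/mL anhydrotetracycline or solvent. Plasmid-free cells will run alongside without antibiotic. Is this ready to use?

Comments. A bulky fusion partner could cause inhibition itself, but this tag is tiny.

The reference also receives plasmid and inducer, and a reference that loses growth will conceal a loss in the test. With these vectors, that can happen when anhydrotetracycline is present from inoculation: empty-vector cells slow, for unknown reasons, though plasmid-free cells do not. Your cells first meet it at OD600 0.5, in the medium and at the dose where the empty vector grows normally and arrest remains detectable. Go ahead as drafted.

1. Grow from OD600 0.05 to 0.5, then split and treat.
2. Read every 30 minutes for four hours, and plot the paired curves.
3. Compare doublings lost at two hours between construct and empty vector.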